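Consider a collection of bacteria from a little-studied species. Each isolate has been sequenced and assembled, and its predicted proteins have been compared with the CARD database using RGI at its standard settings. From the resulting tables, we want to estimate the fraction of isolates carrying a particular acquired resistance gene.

Counting the reported hits can underestimate that fraction, even to zero, because of how a hit arises.

Genes accumulate substitutions, so the local protein may differ slightly from the reference. Its bitscore is roughly S = M − D, where M is the reference's score against itself and D is the cost of the differences. Default RGI reports it only if S reaches a cutoff C, which requires D ≤ M − C. When that margin is narrow, even a complete, 99%-identical protein is classed as Loose and hidden. Isolates sharing the variant all vanish together, whatever the assembly quality.

It follows that we must recover those hits with `--include_loose`. This also admits distant homologs and fragments, so we need criteria independent of C. Start at 80% identity or more and 80–120% of reference length, with most of the reference aligned. Since these bounds are unvalidated, check them against a gap in the sorted identities. Finally, run ResFinder, which does not use C, keeping imperfect matches. Count intact genes supported by both tools, and align disputed ones directly.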